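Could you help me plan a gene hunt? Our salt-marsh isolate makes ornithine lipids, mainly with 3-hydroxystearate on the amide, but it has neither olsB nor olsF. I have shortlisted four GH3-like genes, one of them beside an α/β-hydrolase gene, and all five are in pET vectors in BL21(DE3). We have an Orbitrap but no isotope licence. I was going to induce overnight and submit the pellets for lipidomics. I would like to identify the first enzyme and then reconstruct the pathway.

Make supplemented lysate your first screen, and test palmitate as well as 3-hydroxystearate. Pellet lipidomics can miss an active GH3-like enzyme entirely, possibly because cells hold little free fatty acid. Using only the native hydroxy chain could also hide it, as that signal can be much weaker. This advice rests on limited, qualitative evidence, so compare both acids for every candidate.

1. Lyse each induced strain and an empty-vector strain, and adjust the cell-free extracts to roughly 1.5 mg/mL protein.
2. In separate tubes, combine 10 µL of each 200 mM acid with 100 µL of 0.1% Triton X-100. Dry them, take them up in Tris buffer and sonicate for 20 minutes.
3. Assemble 200 µL reactions containing the dispersed acid, 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. Start at 1 mM ornithine, which is reasonable but unvalidated.
4. Hold at 30°C for 30–60 minutes. Quench with 500 µL methanol and 250 µL chloroform, and complete a Bligh–Dyer extraction.
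5. Pool organic phases from several replicates for the Orbitrap. Products weigh the acid plus ornithine minus 18.011, giving [M+H]⁺ 371.327 with palmitate and 415.353 with 3-hydroxystearate. Search the hydroxy reactions for diacylated lipid too, because host enzymes seem to add some second chain.
6. Accept a hit only if the vector extract lacks it and it falls steeply on omitting ATP, magnesium or fatty acid in turn. Then explore other chain lengths and amino acids.
7. To reconstruct the pathway, mix the positive lysate with the hydrolase lysate and supply 3-hydroxystearate, whose hydroxyl accepts the second chain. If the hydrolase is the O-acyltransferase, mature lipid should dominate.

Finally, if your isolate is genetically tractable, delete the gene and check for loss of the lipid.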